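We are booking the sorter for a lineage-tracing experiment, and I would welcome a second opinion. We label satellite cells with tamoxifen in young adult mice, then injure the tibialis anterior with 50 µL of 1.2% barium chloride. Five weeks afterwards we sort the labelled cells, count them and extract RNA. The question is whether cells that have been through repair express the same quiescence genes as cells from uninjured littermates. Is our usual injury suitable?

Satellite cell yields and division times depend strongly on injection volume during the first two days after injury, but that dependence fades. Early on, 50 µL leaves far fewer cells than 10 µL and makes them divide later, so an activation experiment calls for the smaller amount. By a month, the cells behave similarly whichever was given.

Your sort falls at five weeks, so your usual injury is suitable. Its wide coverage also helps you, because a small injection can spare patches of muscle whose cells never take part in repair. Those cells would make your injured samples look more like the controls.

Give every injured animal the same 50 µL under anaesthesia with analgesia. Reserve a few muscles for sections, and confirm that centrally nucleated fibres extend throughout. On each sorting day, process injured and control littermates together, using identical digestion times and gates. Record the labelled cells recovered per muscle, extract RNA from comparable numbers, and analyse your quiescence genes as you intended.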